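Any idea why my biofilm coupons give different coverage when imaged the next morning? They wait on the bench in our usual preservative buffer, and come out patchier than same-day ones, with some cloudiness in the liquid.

My best bet is that the biofilms are still alive and shedding cells overnight, which explains both the patches and the cloudiness. I'm assuming your buffer is something like PBS with azide, which at preservative strength slows growth but doesn't fix cells or reliably stop dispersal. Shutting down an established biofilm can take several percent azide, depending on the organism and medium, so fixation is more practical for imaging.

In order of likelihood, I'd consider these causes:

1. Cells are dispersing and perhaps growing in the liquid. Fix coupons at harvest in 4% formaldehyde in PBS for 30 to 60 minutes, rinse gently, and store submerged at 4°C.
2. The matrix is loosening, especially if the buffer contains EDTA, citrate or detergent, or differs in salinity from your medium. Omit those additives, match the salinity, and keep coupons face up, away from vibration.
3. The buffer is contaminated or precipitating. Make a fresh, filtered batch, and use HEPES instead of phosphate if your medium is rich in calcium.

Look at a drop of the cloudy liquid under the microscope. Many single or swimming cells suggest dispersal or growth, flakes suggest sloughing, and crystals suggest precipitate. Leave out a tube of buffer alone too, as cloudiness there implicates the stock.

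To confirm the cure, image a fixed coupon at harvest and again next morning. If you need live/dead staining, skip fixation and image the same day, staggering harvests if necessary. Treat your existing overnight coverage values as probable underestimates.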